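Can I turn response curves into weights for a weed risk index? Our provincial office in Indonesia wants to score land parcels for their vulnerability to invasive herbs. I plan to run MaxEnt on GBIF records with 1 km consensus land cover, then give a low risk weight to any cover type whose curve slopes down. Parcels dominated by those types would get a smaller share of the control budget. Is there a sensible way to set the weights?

Consensus scores record how far the source maps agree as well as what covers the ground. A downward slope therefore need not mean that a cover type resists invasion.

For invasive herbs and shrubs in Southeast Asia, modelled suitability mostly goes down as influential scores go up, for forest, herbaceous and cultivated classes alike. The basis is a visual reading of model output, with no formal test. Under your rule, very different parcels could all lose funding on an unsafe interpretation.

Before assigning weights, check whether contrasting classes all decline in the marginal curves, taking those above 5% permutation importance first. Then do the key comparison. Exclude open water, map the maximum class score per pixel and view it next to suitability. Judge by eye, without a fixed threshold, whether suitable sites concentrate where the maximum is low.

Expect many to lie there. If they concentrate there, tell your office that predicted suitability is high in uncertain or mixed cover, and do not cut any parcel's budget on the strength of those slopes.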